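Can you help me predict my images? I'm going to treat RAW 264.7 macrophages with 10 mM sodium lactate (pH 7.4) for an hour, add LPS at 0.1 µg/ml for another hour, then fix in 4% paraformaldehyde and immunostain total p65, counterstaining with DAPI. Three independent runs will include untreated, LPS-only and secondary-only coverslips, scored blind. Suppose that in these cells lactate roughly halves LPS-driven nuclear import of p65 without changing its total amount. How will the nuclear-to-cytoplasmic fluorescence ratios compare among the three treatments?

My starting point is that the antibody reports where p65 protein sits, whatever its activation state. Resting cells hold most of it in the cytoplasm with IκB, and LPS releases it to enter the nucleus. Since the total is unchanged, reduced import leaves both a dimmer nucleus and a brighter cytoplasm. If lactate did nothing, the two LPS groups would look alike.

Could dying cells imitate suppression? A large fraction would have to stop responding or shrink within two hours. That is unlikely with 10 mM sodium lactate at neutral pH, a concentration these cells can generate in their own medium, and the extra 20 mOsm or so is mild. DAPI would also reveal widespread nuclear condensation or cell loss.

Could the imaging hide the difference? RAW cells have a thin cytoplasmic rim, so blur and imperfect masks mix the compartments and compress the ratios. Erasing a twofold difference in import would take severe mixing, though, and ordinary DAPI masks with a narrow cytoplasmic ring and background subtraction should resolve it.

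I expect LPS alone to give the highest ratio, lactate plus LPS an intermediate one, and untreated cells the lowest. As a rough illustration, untreated cells might read 0.5 with dark nuclei, LPS cells 1.5 to 2 with bright nuclei, and lactate plus LPS about 1, with more even staining or fewer strongly positive nuclei. The ratio need not halve exactly, because there is baseline nuclear signal and both numerator and denominator change. Secondary-only coverslips should show just faint background.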